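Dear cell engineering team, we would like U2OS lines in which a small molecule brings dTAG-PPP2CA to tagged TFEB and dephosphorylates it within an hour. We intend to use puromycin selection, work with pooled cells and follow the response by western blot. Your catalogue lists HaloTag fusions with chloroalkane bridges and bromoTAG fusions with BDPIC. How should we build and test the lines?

Dear colleagues, whichever tag you choose becomes part of the molecule you're measuring, along with its ligand. Such additions aren't necessarily passive. They can change a protein's level independently of the enzyme they recruit. For you, a fall in TFEB would reduce the phospho-signal and could get a useless line approved as a working one.

Design alone won't tell you which system behaves well, so each target needs testing. For TFEB, the chloroalkanes PhosTAC7 and HDPIC cause dose-dependent loss of the Halo fusion without a detectable mobility shift, by a mechanism still unresolved. The non-covalent BDPIC gets the same phosphatase to work well within your hour.

We suggest bromoTAG on TFEB, in three lines carrying dTAG-PPP2CA, its inactive H118Q version, or dTAG alone. We would titrate transduction to equalise them, because the mutant can express poorly. Treat all three with a BDPIC series that includes 100 nM, sampling at 30 minutes and two hours, and run lambda-treated lysate to mark the dephosphorylated position.

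Quantify the entire TFEB smear against a loading control for abundance, and phospho-signal against total TFEB for phosphorylation. Accept the lines when the shift or lowered ratio appears only with BDPIC and active enzyme together.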